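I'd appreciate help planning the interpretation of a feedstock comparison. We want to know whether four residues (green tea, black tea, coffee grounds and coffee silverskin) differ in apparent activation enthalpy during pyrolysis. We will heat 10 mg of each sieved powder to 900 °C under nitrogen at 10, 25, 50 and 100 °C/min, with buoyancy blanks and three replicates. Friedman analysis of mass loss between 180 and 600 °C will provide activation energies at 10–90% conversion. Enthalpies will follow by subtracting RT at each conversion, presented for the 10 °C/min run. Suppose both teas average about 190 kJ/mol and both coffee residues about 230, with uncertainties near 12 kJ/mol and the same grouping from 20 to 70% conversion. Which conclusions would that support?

The obvious reading is that the coffee residues have higher apparent activation enthalpies than the teas, by about 40 kJ/mol. The combined uncertainty for any tea–coffee pair is roughly 17 kJ/mol, so the gap is a little over twice that. Seeing it for both members of each group adds confidence. Its persistence from 20 to 70% conversion shows that it does not come from the noisy ends of the curves, although those points share the same runs and are not independent confirmations.

Presenting enthalpies for only the 10 °C/min run cannot undo this. RT is about 4–7 kJ/mol across your whole window, and even a 50 K difference between materials changes their comparison by only 0.4 kJ/mol. The enthalpies essentially restate the activation energies.

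Thermal lag deserves more thought, because a 10 mg sample can trail the recorded temperature at 100 °C/min. This spreads the curves apart and lowers the fitted energy. Near 600 K, a tenfold increase in heating rate shifts a curve by roughly 30 K at 230 kJ/mol and 36 K at 190. To create your gap, both teas would therefore need to lag about 6 K more than both coffee residues throughout the main decomposition. That is unlikely for equal masses of sieved plant powders under the same conditions. A shared lag would lower all four values and tend to narrow the gap.

The straightforward reading holds. Your results would support higher apparent activation enthalpies for grounds and silverskin than for the two teas over 20–70% conversion, meaning that their decomposition rates are more sensitive to temperature. These values describe effective barriers for overlapping reactions, and do not measure the heat needed for pyrolysis. The four residues would fall into two groups, with no resolved difference between green and black tea or between grounds and silverskin.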